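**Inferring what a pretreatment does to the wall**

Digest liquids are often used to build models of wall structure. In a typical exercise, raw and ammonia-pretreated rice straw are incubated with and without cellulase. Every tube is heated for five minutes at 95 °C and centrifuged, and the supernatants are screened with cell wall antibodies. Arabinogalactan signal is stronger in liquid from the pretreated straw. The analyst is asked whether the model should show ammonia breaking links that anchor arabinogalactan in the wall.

That inference requires a trustworthy baseline for raw straw. Un-pretreated grasses release arabinogalactans into buffer alone, yet a heat stop can strip much of this signal, along with that of rhamnogalacturonan-I. Precipitation of protein-bound glycans is the probable explanation. Liquid from ammonia-pretreated grass can retain arabinogalactan signal after heating, so identical handling may create an apparent pretreatment effect.

Rebuild the comparison with fresh digests of both materials. Cool them on ice for 5 minutes, centrifuge at 4 °C for 15 minutes at 4,000 × g, and filter cold through low-binding 0.2 µm membranes. Keep snap-frozen aliquots at −80 °C, thaw on ice and coat at the same dilution. Since cold does not destroy cellulase, the enzyme-free tubes give the cleanest test of what ammonia itself frees.

The size of the heat loss is poorly established and may depend on buffer and tissue. Heat additional enzyme-free controls of each straw, and trust heated readings only where they match unheated ones within replicate variation. If the gap between the straws vanishes without heat, it offers no support for the proposed anchoring links.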